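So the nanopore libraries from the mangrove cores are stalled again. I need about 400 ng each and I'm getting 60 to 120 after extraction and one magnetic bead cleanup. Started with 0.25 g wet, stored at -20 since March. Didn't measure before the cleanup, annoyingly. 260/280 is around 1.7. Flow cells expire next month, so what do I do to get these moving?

I'd scale up and pool, since 0.25 g of wet mangrove mud probably holds too little DNA to cover the cleanup losses. At your current yield, you need four to seven extractions per core, so run eight, or use a large-format soil kit with 5 to 10 g. Spin off the pore water first, then pool the eluates for one cleanup.

Try one core today, measuring by Qubit before and after the beads and keeping the supernatant. If DNA is already low beforehand, extraction is the limit, so re-extract the pellet and try phosphate buffer at pH 8 during lysis to reduce adsorption to clay. Failing that, keep the clay out of the bead tube: wash cells off in that buffer, remove solids at 500×g, then pellet the cells at 10,000×g for lysis. This doesn't help every sediment and loses attached cells and eukaryotes, so first compare recovery with and without separation using a whole-cell spike on spare mud.

If you lose over about 40% at cleanup, use well-mixed beads at 1×, wash with fresh 80% ethanol, avoid overdrying, and elute for 15 minutes at 37 °C. Check fragment size too, because low bead ratios discard sheared DNA.

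Your storage is unlikely to be the problem, and 1.7 means little at these concentrations. Brown colour or a low 260/230 in the concentrated pool would justify an inhibitor removal column.

If you're still short in a week, use the Rapid PCR Barcoding Kit, which needs only a few nanograms but gives shorter reads, adds bias and loses methylation. Your existing extracts should suffice for that. Check pore counts now and keep the flow cells refrigerated, as they often work somewhat past expiry.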